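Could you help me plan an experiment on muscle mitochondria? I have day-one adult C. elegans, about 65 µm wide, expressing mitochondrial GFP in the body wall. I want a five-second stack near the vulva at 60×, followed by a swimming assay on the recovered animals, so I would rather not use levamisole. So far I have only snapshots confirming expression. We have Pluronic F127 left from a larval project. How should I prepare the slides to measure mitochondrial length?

The usual approach is to embed the worms in 30% F127 as you would larvae, but adults crawl and roll in it. Expect about 120 µm of travel during one of your stacks. A gentle squeeze with 40 µm spacers still allows around 24 µm, far too much for measuring a mitochondrion.

Adults need substantial friction against the glass as well as the gel's resistance. Flattening them to half their diameter or slightly less brings movement down to 1–2 µm. Compression is 1 − (bead diameter / uncompressed worm diameter), and the target is 0.5–0.6. For your animals, 30 µm beads give 1 − 30/65, or 0.54. Avoid 15 µm beads, which burst adults.

1. Dissolve F127 at 30% w/v in cold water, add uniform 30 µm polystyrene beads, and hold it at 4°C.
2. Transfer about ten worms into 10 µL of buffer on a slide.
3. Spread cold suspension around the drop and on a coverslip. Complete the mount within two minutes, since it gels near 12°C.
4. Lower the coverslip gel side down. Press evenly, pushing out the buffer, until it rests on one layer of beads. This step matters most.
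5. Let it set at room temperature, then image near 25°C for ten minutes at most.
6. Raise the coverslip, dissolve the gel with buffer, and pipette the worms onto a plate.

Success varies between labs, so first track a landmark every five seconds in several worms. Shifts of tens of microns suggest too wide a gap, while a few microns of internal motion may just need registration.

Brief sessions are well tolerated, but an hour can cost about a fifth of the thrashing rate, and a few hours can fragment mitochondria. Include unmounted controls in your swimming assay.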